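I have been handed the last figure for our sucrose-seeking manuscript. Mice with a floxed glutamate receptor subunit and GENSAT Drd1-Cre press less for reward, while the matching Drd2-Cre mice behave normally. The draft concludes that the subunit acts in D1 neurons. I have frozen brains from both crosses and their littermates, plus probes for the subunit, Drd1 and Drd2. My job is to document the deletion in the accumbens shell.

My first thought was to photograph a blank D1 cell beside a labeled D2 cell. That would leave our central claim untested, because this Drd1 driver can strip the message from most shell D2 neurons as well. The evidence is narrow, so I need to measure it for our allele.

I will run Cre-negative littermates in the same batch and request germline-null tissue. Around a fifth of null cells can look positive with lenient scoring, so I will also check whether our probe overlaps retained exons and test for truncated message by RT-PCR across the deletion.

After fixing brightness and dot cutoffs on those two references, I will count blind. For each cell type, retention is (conditional − null) / (Cre-negative − null), using positive fractions.

If D2 retention is far below one, the conclusion must change. Normal behavior in our Drd2-Cre mice would argue only that D2 loss is insufficient, leaving open that both populations must lose the subunit. Deleting it in adult D1 cells, with the same validation, would test that.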